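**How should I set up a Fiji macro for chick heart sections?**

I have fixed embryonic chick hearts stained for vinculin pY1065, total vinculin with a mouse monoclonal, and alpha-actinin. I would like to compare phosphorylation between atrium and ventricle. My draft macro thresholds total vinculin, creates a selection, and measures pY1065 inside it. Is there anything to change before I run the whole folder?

**Best answer:** Build the selection from alpha-actinin, fill in the cell interiors, and measure background-subtracted pY1065 there. Total antibodies can miss phosphorylated protein. In developing mouse heart, V9131 and V4505 leave cytoplasmic pY822 puncta unlabeled, perhaps because their epitopes become hidden, and a similar failure is reported for pY1065. Your macro could therefore delete real signal.

Whether chick behaves this way needs checking. Look for staining outside the vinculin pattern, then see whether phosphatase removes it and a second pY1065 antibody reproduces it. Both would support authenticity, though less firmly than a non-phosphorylatable mutant.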